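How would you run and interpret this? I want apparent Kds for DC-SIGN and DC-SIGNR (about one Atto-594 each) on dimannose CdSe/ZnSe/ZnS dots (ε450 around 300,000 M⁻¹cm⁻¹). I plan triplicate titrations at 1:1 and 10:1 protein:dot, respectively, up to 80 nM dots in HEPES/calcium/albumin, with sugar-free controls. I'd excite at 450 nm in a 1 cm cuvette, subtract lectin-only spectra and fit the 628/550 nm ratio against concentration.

Let's start with how much light we lose at the top of the titration. At 80 nM, the dots give an absorbance of 0.024 at 450 nm, costing about 3% of the excitation at the cuvette centre. Both emission bands share that loss, so it cancels in our ratio.

Reabsorption need not cancel, because the wavelengths differ. With 800 nM dye in the DC-SIGNR series, we have a peak absorbance of roughly 0.1, but only a few hundredths at 550 and 628 nm. Each band loses a few percent, and the ratio shifts less. For DC-SIGN, the dye effect is ten times smaller. We would need distortions of tens of percent to alter the interpretation.

Does the lectin-only blank match? The dots shade direct dye excitation by about 3%, leaving a negligible error in an already small correction. We should also remove any dot emission tail at 628 nm.

So we can run this as planned. We hold each protein:dot ratio fixed, equilibrate, subtract matched blanks and fit the ratio against protein concentration with a Hill-type curve. Binding should give a rising, saturating ratio, while sugar-free dots stay near baseline. We fit separate plateaus, because loading and geometry differ, and report a lower bound on Kd if no plateau is approached. The midpoints are apparent, multivalent Kds at the stated mixing ratios, so we should not treat their quotient as an exact ratio of intrinsic affinities. No inner filter correction should be needed.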